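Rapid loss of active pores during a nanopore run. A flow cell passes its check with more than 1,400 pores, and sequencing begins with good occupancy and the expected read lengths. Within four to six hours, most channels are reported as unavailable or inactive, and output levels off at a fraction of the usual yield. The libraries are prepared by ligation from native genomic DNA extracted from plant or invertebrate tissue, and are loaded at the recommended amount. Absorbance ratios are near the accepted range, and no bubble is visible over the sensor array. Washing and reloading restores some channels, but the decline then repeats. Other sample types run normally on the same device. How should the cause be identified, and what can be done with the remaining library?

The likeliest cause is pore blocking by co-purified polysaccharides or polyphenols, which absorbance ratios can miss, followed by secondary structure in the DNA itself. Unavailable pores that recover after a nuclease wash indicate blocking, whereas permanently inactive ones suggest membrane damage.

Compare the same extract after cleanup and after whole-genome amplification on washed flow cells or Flongles.

- If cleanup helps, re-extract from isolated nuclei or use CTAB with PVP, followed by an anion-exchange column.
- If only amplification helps, suspect tightly bound material or native DNA features. Shear to about 10 kb, or sequence amplified DNA and forgo methylation data.

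Bead-clean the remaining library using the kit's fragment buffer, never ethanol. Split it into several loads, washing every four to six hours, and pause before most pores are lost.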